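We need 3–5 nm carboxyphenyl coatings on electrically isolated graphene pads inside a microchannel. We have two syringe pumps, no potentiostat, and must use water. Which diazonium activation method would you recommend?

I would use potassium iodide. It activates diazonium salts in water at room temperature, needs no electrical contact, and can build multilayers, although 3–5 nm takes long runs.

For a first attempt:

- Load one pump with fresh, cold 10 mM 4-carboxybenzenediazonium tetrafluoroborate in 1 mM HCl and the other with 10 mM KI. Protect both from light.
- Mix just upstream of the pads. A plain T junction leaves the streams side by side, so add a short mixer.
- Start near 0.2 seconds of residence (mixer plus channel volume divided by total flow). Fast flow gives thin films, but slow flow can too, probably because iodine accumulates and traps the aryl radicals. The optimum depends on your channel, so compare a third of and triple that flow at equal run time.
- At the best flow, try 30, 60 and 120 minutes, since thickness needs calibrating. If growth stalls below 3 nm, rinse and repeat.
- Flush with water, then pH 8 bicarbonate to dissolve iodobenzoic acid deposits, then water again.

Measure the AFM height increase after washing, subtracting the bare pad height, and check for a Raman D band as evidence of covalent attachment. Keep the outlet raised so nitrogen bubbles escape, and halve both concentrations if bubbles or precipitate persist.

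If iodine residues would affect your devices, try hypophosphorous acid, which also gives multilayers in water, although often more slowly. Ascorbic acid is better when you want only about a monolayer. Spontaneous grafting is simplest, but is unlikely to reach 3–5 nm reproducibly.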